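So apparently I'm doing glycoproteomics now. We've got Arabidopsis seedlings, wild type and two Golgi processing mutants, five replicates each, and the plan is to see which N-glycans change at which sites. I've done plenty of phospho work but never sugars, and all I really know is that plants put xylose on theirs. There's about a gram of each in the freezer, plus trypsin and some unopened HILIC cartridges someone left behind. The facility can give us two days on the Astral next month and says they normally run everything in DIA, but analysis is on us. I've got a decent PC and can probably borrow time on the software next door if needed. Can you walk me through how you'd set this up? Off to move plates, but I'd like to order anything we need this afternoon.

I'd enrich intact glycopeptides and request DDA, which is easier to analyse first time.

1. Today, order S-Trap midi columns, C18 cartridges and any missing SDS, TEAB, TCEP, iodoacetamide, phosphoric acid, methanol, acetonitrile and TFA. Skip PNGase F, which plant core fucose blocks.
2. Practise on spare wild type, then extract 300 mg per sample and digest 500 µg protein.
3. Desalt, load onto HILIC in 80% acetonitrile with 1% TFA, wash, and elute with 0.1% TFA. Save unenriched digest to measure protein changes.
4. Request randomised one-hour runs, testing HCD around 30% on a pool first.
5. Use FragPipe's glyco-N-LFQ workflow on your PC, with plant glycans including xylose and your mutants' expected intermediates.

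Compare each glycoform's share of its site's signal, keeping those absent from an entire genotype.

If the facility insists on DIA, build a library from pooled DDA runs and check that your identified glycans all reach it. FragPipe 22.0's default glyco-N-DIA workflow drops any not listed in the UniMod modification database.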